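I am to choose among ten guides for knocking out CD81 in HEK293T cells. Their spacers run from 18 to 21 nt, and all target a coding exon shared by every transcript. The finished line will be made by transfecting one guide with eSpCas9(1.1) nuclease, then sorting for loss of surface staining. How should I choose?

Escape by alternative splicing is the obvious worry, but no transcript lacks this exon.

My instinct is to try each guide with the nuclease. Would that demand more of a candidate than its eventual job does? Such tests lose real positives, as when cytokine assays miss T cells that recognise normal tissue, probably because making cytokine takes strong stimulation. If these guides were headed for D10A nickase pairs, I could discard good ones, perhaps because a nuclease needs two cutting domains and the nickase only one.

But my final editor is this very nuclease, so a guide that fails the test fails the job. I'll transfect each singly with eSpCas9(1.1), in triplicate beside a non-targeting control, stain around day 10, and take the best.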